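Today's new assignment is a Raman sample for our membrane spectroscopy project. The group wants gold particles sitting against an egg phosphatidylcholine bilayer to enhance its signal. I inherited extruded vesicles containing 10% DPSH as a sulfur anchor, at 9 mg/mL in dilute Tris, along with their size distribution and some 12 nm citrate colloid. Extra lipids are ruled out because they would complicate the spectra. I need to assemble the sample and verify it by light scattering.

An anchor only works on contact, and this one brings a phosphate that makes the bilayer negative. With so little salt, simply combining my stocks should leave the negative colloid repelled. I need a positive membrane during attachment. Since a cationic lipid is forbidden, that means temporary acidification.

I'll follow zeta potential while adding 1 M HCl to the vesicles, stopping once the sign flips, perhaps around pH 2. The gold stock gets no acid, which would quickly aggregate it. Into 660 µL of stirred colloid at roughly 1 mM gold atoms, I'll feed 300 µL of acidified vesicles as 50 µL additions three minutes apart. After two hours of stirring, I'll dialyze against cold Tris overnight and recheck the pH. Attachment should outlast the acid.

I can't assume this recipe transfers to egg lipid, so I'll size the product alongside gold alone and acid-treated bare vesicles. I'll accept a single population whose Z-average has grown by about 15–45 nm, with polydispersity up to roughly 0.2. Neither the final zeta potential nor a fitted peak shift would settle the question.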